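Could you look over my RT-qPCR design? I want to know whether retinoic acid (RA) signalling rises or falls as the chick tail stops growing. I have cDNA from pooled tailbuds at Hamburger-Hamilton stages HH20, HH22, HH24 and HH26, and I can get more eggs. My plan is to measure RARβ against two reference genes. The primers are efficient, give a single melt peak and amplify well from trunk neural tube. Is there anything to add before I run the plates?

Make Crabp2 your main readout and keep RARβ for comparison. By HH24/25, the tailbud makes RA and responds to it, yet expresses RARβ only weakly. PCR measures the same transcript as a stain, so it inherits that problem. Your trunk control checks the primers without establishing that the gene is a sensitive reporter in the tailbud. Crabp2 uses DR1/DR2 response elements rather than the DR5 of RARβ, which may explain its better performance here, although that remains unproven.

1. Design Crabp2 primers, check their efficiency and make sure they do not amplify Crabp1.
2. Before interpreting the time course, culture matched HH19-22 tailbuds for 24 hours in four conditions: vehicle, 5 µM RAR and RXR antagonists, 1-10 µM disulfiram to inhibit synthesis, and 100 nM all-trans RA. Prepare several independent pools for each.
3. Run treated and control samples together, confirming that the reference genes stay stable. Subtract the mean reference Ct from the target Ct to get ΔCt, then subtract the vehicle ΔCt to get ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt).
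4. Accept Crabp2 if both kinds of inhibition lower it. Give this the most weight. It should also rise with RA, but an inducible gene can owe its normal expression to something else.
5. Run the stage series, including Raldh2 and Cyp26a to follow synthesis and degradation. Use consistently dissected samples, because stray trunk neural tube will contribute RARβ.
6. Locate the signal by in situ hybridisation on medial sagittal, lateral sagittal and transverse sections of siblings. Expect Crabp2 in mesoderm progenitors at HH19-22, in the neural part of the chordoneural hinge by HH24, and in a few distal notochord cells by HH26.

Support for Crabp2 comes from qualitative staining of small samples, so your explants are a necessary check on the PCR version. Do not convert fold changes into RA concentrations.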